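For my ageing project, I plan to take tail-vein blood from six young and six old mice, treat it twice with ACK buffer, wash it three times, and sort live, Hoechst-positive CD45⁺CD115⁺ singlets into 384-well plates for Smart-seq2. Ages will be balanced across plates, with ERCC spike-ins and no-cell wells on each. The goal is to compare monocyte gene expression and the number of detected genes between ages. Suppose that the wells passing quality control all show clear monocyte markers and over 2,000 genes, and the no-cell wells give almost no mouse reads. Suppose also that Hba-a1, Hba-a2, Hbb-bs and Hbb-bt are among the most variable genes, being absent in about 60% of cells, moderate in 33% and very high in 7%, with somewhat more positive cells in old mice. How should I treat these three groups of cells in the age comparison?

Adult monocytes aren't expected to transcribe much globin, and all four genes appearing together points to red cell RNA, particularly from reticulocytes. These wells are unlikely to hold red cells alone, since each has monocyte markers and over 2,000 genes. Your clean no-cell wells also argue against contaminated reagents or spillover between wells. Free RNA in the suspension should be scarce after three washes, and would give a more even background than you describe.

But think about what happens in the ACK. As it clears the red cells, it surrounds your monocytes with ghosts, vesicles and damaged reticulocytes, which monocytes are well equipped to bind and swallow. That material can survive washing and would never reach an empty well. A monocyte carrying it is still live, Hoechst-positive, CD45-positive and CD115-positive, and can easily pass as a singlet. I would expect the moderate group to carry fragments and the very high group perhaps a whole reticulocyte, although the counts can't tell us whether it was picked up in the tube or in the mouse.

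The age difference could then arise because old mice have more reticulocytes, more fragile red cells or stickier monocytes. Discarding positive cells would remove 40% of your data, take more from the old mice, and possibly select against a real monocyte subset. Would deleting the four globin genes be enough? Probably not, because they are only the most visible part of what a red cell brings. Its other transcripts would remain, and monocyte transcripts crowded out during amplification would still be missing. Both can alter expression and the number of detected genes. Since positive wells are commoner in old mice, either could pass for ageing, so the comparison needs to be between wells with similar carryover.

I would keep all three groups as monocytes with probable co-sorted red cell material. Score each well on the four genes together, cut the tiers at the valleys in that score, and include tier as a covariate when testing both expression and detected genes, with the mouse as the replicate. Both ages contain positive and negative wells, so the model should be able to separate age from tier. As a check, see whether the main age effects keep a similar size and direction in the globin-free 60%.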